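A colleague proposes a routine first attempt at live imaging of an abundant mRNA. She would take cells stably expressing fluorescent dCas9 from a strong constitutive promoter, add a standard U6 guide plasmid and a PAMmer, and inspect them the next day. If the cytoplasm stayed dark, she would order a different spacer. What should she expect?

She should add a plasmid carrying three or six tandem guide cassettes to that first attempt. One cassette can leave the cytoplasm apparently unlabeled despite a usable spacer, because guide dose can limit dCas9 relocation. Extra copies improve relocation for ACTB and GAPDH in CMV-dCas9-EGFP U2OS cells, though her line's requirement may differ. She should compare both versions, with PAMmer, against copy-matched non-targeting controls at equal total DNA, then confirm targeting by smFISH. An equal shift in controls is nonspecific. She should postpone ordering another spacer until she has tried the higher dose.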